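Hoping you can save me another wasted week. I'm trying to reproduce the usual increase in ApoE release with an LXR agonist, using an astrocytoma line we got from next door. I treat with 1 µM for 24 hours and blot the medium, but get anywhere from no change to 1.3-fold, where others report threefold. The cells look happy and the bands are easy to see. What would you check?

My first suspect is the line itself, because astrocytoma lines differ widely in their ApoE response, and much of the published work uses CCF-STTG1. The quickest test is qPCR for ABCA1 and APOE after 24 hours with vehicle or fresh T0901317 or GW3965 at 0.1, 1 and 3 µM. Keep the medium too.

1. If ABCA1 rises severalfold but APOE doesn't, the drug works and the cells are the likely problem. Check their identity by STR profiling, test for mycoplasma and try authenticated, low passage CCF-STTG1.
2. If both rise, look at collection. Secreted protein lags behind mRNA, and basal ApoE dilutes the difference. Pretreat for 24 hours, wash, then collect for another 24 to 48 hours in serum-free medium with agonist. This also removes serum lipids and bovine ApoE, which some antibodies detect.
3. If mRNA rises but the blot stays flat, your strong bands may be saturated. Run a twofold dilution series and normalise to cell protein, or use an ELISA. If it's still flat and your antibody is WUE-4, which under-detects sialylated ApoE, extra sialylation could be hiding the rise. That's unproven for your cells and drug, so check by blotting vehicle and treated medium with and without neuraminidase (1 hour, 37 °C, before adding SDS) and comparing the digested signals.
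4. If neither rises, suspect the compound, especially if fresh stock works. Store single-use DMSO aliquots and match the vehicle at 0.1% or less. If yours is an oxysterol, you probably need nearer 10 µM.

Run the dilution series today on leftover medium, since it could settle this without any new cells.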